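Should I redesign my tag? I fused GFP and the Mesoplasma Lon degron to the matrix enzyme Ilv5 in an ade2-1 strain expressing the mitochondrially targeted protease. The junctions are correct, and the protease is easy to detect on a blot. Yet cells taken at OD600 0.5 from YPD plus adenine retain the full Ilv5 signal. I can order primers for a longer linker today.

Scoring this tag as a failure would blame the construct for what is probably a culture effect. Having the protease present is not sufficient in ade2 yeast. Targets disappear only after adenine becomes scarce and division slows, and your cells reached neither condition.

Hold the order and retest overnight. Put a fresh colony in a 50 mL tube with 5 mL of synthetic complete medium containing 2% glucose and just 19 mg/L adenine. Give it 16–18 hours at 30°C and 180 rpm, and skip the morning dilution. Let it turn red, since even 50 mg/L adenine prevents degradation.

Grow strains lacking the degron or the protease in parallel, along with your test strain in high adenine. Image and blot them together, as mitochondrial GFP without a degron brightens under these conditions.

Loss confined to the adenine-exhausted test culture means your tag works. Support for this regimen comes mainly from W303 reporters, so Ilv5 could behave differently. If it persists while a tagged GFP reporter fades, revisit the linker.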